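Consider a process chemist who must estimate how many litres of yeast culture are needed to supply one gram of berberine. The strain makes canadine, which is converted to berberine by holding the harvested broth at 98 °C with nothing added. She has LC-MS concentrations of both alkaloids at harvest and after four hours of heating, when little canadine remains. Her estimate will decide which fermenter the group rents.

Canadine disappears long before berberine finishes forming, probably because partly oxidized intermediates react slowly. Heating for 36 hours can give about four times the four-hour product, so her data could greatly oversize the fermenter. She should heat replicate capped aliquots, sampling through 48 hours or until berberine holds steady across many hours. Dividing one gram by that plateau concentration gives the volume, before purification losses. Net yield is (final berberine − berberine at harvest)/starting canadine, in molar units. She must measure it herself, since broths range from about a third to 80%.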